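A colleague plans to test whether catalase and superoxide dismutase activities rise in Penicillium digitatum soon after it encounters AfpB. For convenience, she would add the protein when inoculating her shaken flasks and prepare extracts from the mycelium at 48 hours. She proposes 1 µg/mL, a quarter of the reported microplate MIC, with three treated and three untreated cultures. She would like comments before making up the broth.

The timing of the addition needs to change. AfpB is known to prevent measurable growth of one strain at only 0.25 µg/mL when added with the spores to shaken flasks. A quarter of the plate MIC therefore risks leaving her no extract at all. Dropping to 0.03 µg/mL permits some growth in that strain, but only about a twentieth of normal, and enzyme differences could then reflect stunting.

Since she wants an early response, she should grow the fungus first. The established recipe uses 10^6 conidia/mL in 200 mL of quarter-strength potato dextrose broth, in 1-L flasks at 180 rpm and 25°C. After 48 hours, she adds 1 µg/mL and harvests 1 or 3 hours later, with matched untreated flasks.

This treatment alters the expression of hundreds of genes without visibly changing the mycelium. Whether these two enzyme activities shift so quickly is for her assays to determine.

I recommend keeping her concentration, adding it at 48 hours, and sampling three treated and three control flasks at each time.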